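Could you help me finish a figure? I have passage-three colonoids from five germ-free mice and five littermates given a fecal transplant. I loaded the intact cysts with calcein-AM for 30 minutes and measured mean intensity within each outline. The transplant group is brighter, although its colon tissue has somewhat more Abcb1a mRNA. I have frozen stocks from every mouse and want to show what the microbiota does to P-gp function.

Your two observations may be compatible. Colonization can raise carboxylesterases much more than P-gp, and those enzymes generate the calcein signal. Your outlines also enclose the lumen, where inward-facing pumps deliver their substrate. The images therefore cannot tell you which group pumps more. Here is my plan.

1. Thaw each mouse's line separately. Measure esterase and P-gp expression, plus initial calcein-AM hydrolysis per unit lysate protein. Esterase induction is unproven here, and tissue differences can fade in culture. Do not divide brightness by these rates.
2. Grow monolayers on inserts, checking barrier integrity and staining for P-gp with an apical marker.
3. Measure digoxin transport both ways, with and without tariquidar. Digoxin requires no enzymatic activation, so this change matters most.
4. Calculate permeability as linear transport rate/(area × initial donor concentration). The efflux ratio is the basolateral-to-apical value over the reverse value, and inhibition should move it toward one.
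5. Plot inhibitor-sensitive efflux with one point per mouse. Investigate any disagreement with apical P-gp staining before writing the legend.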